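Dear student,

A neuroscientist would expect a more sensitive calcium indicator simply to reveal more firing. Yet strong expression of a sensitive, slow indicator makes certain mouse hippocampal neurons more excitable, possibly by buffering calcium, and can cause seizures that occasional checks miss. A reporter can change the activity it records. Now consider your plan.

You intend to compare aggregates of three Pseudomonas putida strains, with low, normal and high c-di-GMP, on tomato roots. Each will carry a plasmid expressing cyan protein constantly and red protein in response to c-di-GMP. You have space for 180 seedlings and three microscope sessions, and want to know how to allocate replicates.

Your bacteria, like those neurons, express their own reporter, and replication cannot average away whatever it does to them. The high strain resembles the heavily dosed mouse, though the error may run downward: in squid, a strongly induced sensor can disperse bacterial aggregates, probably through expression burden. Roots may differ, but you risk a very precise underestimate.

Allocate plants to six groups, with forty per strain for versions carrying only constitutive GFP and twenty per strain for the sensor. Spread every group across all sessions, matching dose and incubation time. Measure morphology from the GFP plants. Then check aggregate area, number and compactness between versions, high strain first, and analyse sensor ratios only for strains that pass.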